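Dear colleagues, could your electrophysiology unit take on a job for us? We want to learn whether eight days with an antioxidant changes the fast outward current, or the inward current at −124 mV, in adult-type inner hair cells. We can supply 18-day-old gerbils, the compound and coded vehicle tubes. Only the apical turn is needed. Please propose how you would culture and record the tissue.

We can, but the long incubation needs care, because it is a treatment in itself. A cell held in its adult form by an ongoing signal may swap its components when that signal fades, so the same measurement comes to mean something else.

In standard medium, millimolar calcium suppresses the resting transducer current that provides this signal. Your outward measurement would fall towards zero in both groups, and your inward one would include a juvenile current that could be mistaken for an adult one.

Eight-day recordings are feasible. However, fast BK ordinarily disappears by about day 5, and the immature rectifier I_K1 reaches around 100 pA by day 8. We propose DMEM/F12 with serum and roughly 2.2 mM HEDTA, adjusted to give 40 µM free calcium, which keeps more transducer channels open and helps preserve BK. We'll measure BK near −25 mV at 0.7–1 ms. We won't assume that I_K1 is prevented, and will distinguish it by its activation on hyperpolarisation, since the adult KCNQ4 current deactivates. Please allow extra animals for an acute reference group.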